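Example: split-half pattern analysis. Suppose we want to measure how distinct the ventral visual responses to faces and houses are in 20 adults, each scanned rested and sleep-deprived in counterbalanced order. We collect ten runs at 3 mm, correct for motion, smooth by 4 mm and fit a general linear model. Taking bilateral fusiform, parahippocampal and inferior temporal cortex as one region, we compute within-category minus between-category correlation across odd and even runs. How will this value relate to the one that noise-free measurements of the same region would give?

Each half's pattern is the true response plus estimation noise from five runs. Noise that is independent between odd and even runs adds variance to each pattern without adding covariance, so it pulls correlations toward zero. With similar noise for faces and houses, both correlations shrink by about the same factor, and so does their difference. For illustration, true correlations of 1.0 within and 0.4 between categories give 0.6, but at a reliability of 0.5 they become 0.5 and 0.2, giving 0.3.

Might the difference come mostly from strongly face- and house-preferring patches? It might, but those same patches contribute to the noise-free value. Their role bears on whether the code is called distributed and leaves this comparison unchanged.

Averaging over 20 people makes the estimate more precise without removing the shrinkage. The measured value should therefore be positive but smaller than the noise-free value, with greater underestimation in whichever session has the poorer signal-to-noise ratio.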